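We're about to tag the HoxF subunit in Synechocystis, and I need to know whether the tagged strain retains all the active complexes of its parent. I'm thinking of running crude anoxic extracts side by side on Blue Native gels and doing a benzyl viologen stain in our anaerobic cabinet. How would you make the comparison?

Compare them under 100% H2. Benzyl viologen in cabinet gas misses a major Hox band near 210 kDa, so the strains could look identical even if the tag abolished that form.

Keep the extracts anoxic and stain replicate gel pieces separately with 1 mM methyl viologen and 1 mM benzyl viologen, in sealed vessels flushed with pure hydrogen at a safely vented station. To see whether the gas matters, stain another benzyl viologen piece in the cabinet, with identical extracts, loads and timing. Score retained and lost forms from the pure hydrogen pieces.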